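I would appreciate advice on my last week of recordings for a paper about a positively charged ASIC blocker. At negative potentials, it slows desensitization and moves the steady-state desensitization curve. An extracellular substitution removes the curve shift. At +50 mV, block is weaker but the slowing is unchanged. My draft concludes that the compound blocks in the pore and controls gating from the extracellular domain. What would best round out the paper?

Spend the week on steady-state curves, with and without drug, at −70 and +50 mV. Unchanged slowing cannot predict them: amiloride still slows ASIC3 desensitization at positive voltage, yet its midpoint shift almost disappears. Match solutions, sample every 0.05–0.1 pH units near the midpoints, and compare the drug-induced shifts. If yours shrinks along with block, revise the draft to allow a pore contribution, though the site remains unproven. Also inspect your mutant's drug-free curve. A displaced midpoint means the substitution may have disrupted gating while leaving binding intact.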